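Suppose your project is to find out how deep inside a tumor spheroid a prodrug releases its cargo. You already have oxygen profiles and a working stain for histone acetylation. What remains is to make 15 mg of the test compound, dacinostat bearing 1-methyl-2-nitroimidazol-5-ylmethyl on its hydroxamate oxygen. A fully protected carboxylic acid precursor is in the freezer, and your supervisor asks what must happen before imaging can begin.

Your imaging date depends on which bond you make first. Coupling the acid to a ready-masked hydroxylamine looks quickest, but that nitroimidazole reagent is unstable and may leave you with nothing to image.

Prepare the protected hydroxamic acid instead. Form its anion with sodium hydride in dry DMF at −5 °C, introduce the chloromethyl nitroimidazole after 20 minutes, and leave it stirring at ambient temperature for 18 hours. Budget for roughly 70–85% O-alkyl product, subject to a pilot, and then deprotect. Respect the alkylator, and keep this runaway-prone mixture small and unheated.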